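When does taking away a support change nothing? The adhesion protein vinculin is held closed by two internal contacts. Weaken one, and it still won't gather into droplets with its partner talin. Weaken both, and droplets form, revealing that each contact was helping to keep it shut.

Likewise, non-replicating HIV particles normally need a small stabilising molecule, IP6, to make DNA once their membranes are opened. When opened only mildly, they can manage without it, possibly because remaining membrane steadies the core. In each case, a backup appears to hide the value of what was removed.

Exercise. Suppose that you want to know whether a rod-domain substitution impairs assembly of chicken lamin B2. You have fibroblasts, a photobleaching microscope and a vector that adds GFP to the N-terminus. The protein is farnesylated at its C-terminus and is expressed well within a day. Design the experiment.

Solution. Assembly is the support under test, and the farnesyl membrane anchor is the possible backup, like vinculin's second contact. Anchored protein might stay at the nuclear rim and recover slowly after bleaching despite assembling badly. Both readings would then wrongly suggest a harmless substitution. This is known from a fly mutant and needs checking in chicken.

Build wild type and mutant twice, once farnesylatable and once with the anchor's cysteine changed to serine. Match expression, and classify about 200 cells per construct at 24 and 48 hours. Measure recovery in equivalent compartments, comparing mutant with wild type within each background. If only the anchorless mutant differs from its control, infer that the anchor probably conceals a defect.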